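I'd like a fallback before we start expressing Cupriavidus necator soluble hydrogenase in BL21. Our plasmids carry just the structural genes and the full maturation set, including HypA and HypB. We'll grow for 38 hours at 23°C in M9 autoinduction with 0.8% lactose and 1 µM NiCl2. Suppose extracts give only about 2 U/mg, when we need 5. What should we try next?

Your enzyme depends on an ingredient that you add outside the cell but need inside a protein. Wherever uptake and assembly lie in between, adding more needn't deliver more, and the useful dose is hard to transfer between systems.

BL21 imports nickel poorly, so it would be tempting to jump to 100 µM, which can help the IPTG-induced regulatory hydrogenase. For unknown reasons, your enzyme can behave differently: in M9 autoinduction, 1 µM suffices, and 25–100 µM brings no gain or a loss. You might then wrongly decide that nickel delivery can't be improved. In fact, 2–3 U/mg is a good extract for your present strain.

I would co-express the high-affinity permease HoxN1, which can raise activity two- to threefold, to about 4–7 U/mg. Extra nickel partly makes up for missing HypA and HypB, but you have both, and it doesn't reproduce the permease's benefit. Experience elsewhere is mixed, so test both strains at 0, 0.3, 1, 5, 25, 100 and 500 µM in triplicate. Follow growth as well as specific activity, and keep the smallest dose that reaches the maximum.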